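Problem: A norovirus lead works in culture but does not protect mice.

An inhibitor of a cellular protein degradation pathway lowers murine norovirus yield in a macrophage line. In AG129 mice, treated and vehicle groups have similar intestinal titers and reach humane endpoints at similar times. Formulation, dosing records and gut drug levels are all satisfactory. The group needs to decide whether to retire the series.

Possible cause: AG129 mice have no receptors for type I or type II interferon. A host-directed compound can depend on these signals even if its target seems unrelated, and exposure checks will not reveal that. This explanation rests on little evidence and needs testing for each compound.

Test: Before retiring the series, prepare marrow-derived macrophages from AG129 and wild-type animals. Infect them under identical conditions with vehicle or a nontoxic dose, and measure viral RNA and infectious virus. Verify adequate replication in the wild-type wells. Subtract treated from vehicle log10 titer within each strain, since baselines can differ, and test whether the two reductions differ.

Action: When inhibition appears in wild-type cells alone, mark the lead unresolved and retest it in a system with intact interferon signaling. Use background-matched knockouts or receptor blockade to exclude other strain differences. Inhibition in both strains supports the negative animal result, while inhibition in neither suggests an effect restricted to certain cells. Demonstrated toxicity or significantly worse disease counts against the lead in every case.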